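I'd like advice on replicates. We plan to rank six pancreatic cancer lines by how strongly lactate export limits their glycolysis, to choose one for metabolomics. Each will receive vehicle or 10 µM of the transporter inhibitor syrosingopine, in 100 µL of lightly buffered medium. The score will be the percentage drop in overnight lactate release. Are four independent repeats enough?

Your score credits any slowdown to the step you meant to obstruct. Yet a partial obstruction can be overcome by material piling up behind it, and the supply can falter for other reasons.

Here retained lactate can restore efflux, while acidification, from the drug or the medium, slows glycolysis directly. More repeats might just identify the most easily acidified line more precisely.

Spend the first plates on comparing sustained flux with measured permeability, because dose cannot establish export limitation. Compensation isn't seen in every lab or line, so check all six. Use calibrated cSNARF1 to find doses that leave intracellular pH unchanged, starting near 1 µM. Measure permeability from the pH rise after withdrawing a five-minute, 30 mM lactate load. Then follow output for 16 hours in strong buffer, still tracking intracellular pH. Rank by fractional flux lost per fractional permeability lost, and set replicate numbers from the scatter in that score.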